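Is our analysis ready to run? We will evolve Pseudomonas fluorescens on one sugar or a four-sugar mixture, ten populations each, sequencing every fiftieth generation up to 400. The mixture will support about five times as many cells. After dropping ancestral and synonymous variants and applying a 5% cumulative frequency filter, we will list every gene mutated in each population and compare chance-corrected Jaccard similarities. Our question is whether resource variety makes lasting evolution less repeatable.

Your lists give equal credit to two kinds of event, and your treatments may produce them in different proportions. Any score built that way can show a contrast that belongs entirely to the unwanted kind. Memory researchers face this when they count rejecting a lookalike picture as detecting a change. Failing to remember the original earns the same point, which can reverse how picture categories rank.

For you, the unwanted events are mutations that show up and vanish. The larger mixture populations may produce more, though only counting will tell. Each gene hit this way in just one replicate expands the union without adding a match. The mixture would then look less parallel, apparently confirming your hypothesis.

Add one step before running it. Mutations detected at a single time point can account for a treatment difference, and your safeguards leave them in: one brief peak passes the frequency filter, and the chance correction is far too small. Count detections for each mutation in each population before merging into genes. Run the comparison on all mutations and on those detected at least twice, permuting population labels, and report both effect sizes. Use the persistent sets for your claim, checking whether it changes when you restore high-frequency mutations first seen at generation 400, which had no opportunity to reappear.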